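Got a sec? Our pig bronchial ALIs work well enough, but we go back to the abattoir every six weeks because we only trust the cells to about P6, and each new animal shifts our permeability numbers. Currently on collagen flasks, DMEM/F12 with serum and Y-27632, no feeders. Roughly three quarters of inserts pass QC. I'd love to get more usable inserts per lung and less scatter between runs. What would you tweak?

I'd bank each lung heavily at P1 and add 1 µM A83-01 during expansion, since TGF-β inhibition usually extends basal cells' useful life.

- Freeze 30 to 50 vials of 500,000 cells from each of three pigs. Using the same donors at a fixed passage should cut scatter most.
- Compare your medium with and without A83-01, keeping Y-27632. Try 1 µM DMH-1 alongside it. Withdraw both additions at airlift, but test retaining Y-27632, which can help the barrier hold.
- Reserve one serum lot, standardise seeding density and assay day, and run a reference permeability marker on every plate.

Judge the results at P4, P6 and P10 by TEER, cilia and permeability, because growth outlasts differentiation. If you gain little, try PneumaCult-Ex Plus or 3T3-J2 feeders. For much longer feeder-free expansion, try 2% oxygen from isolation, then differentiate at ambient oxygen with Y-27632, since cells expanded in air tend to detach at ALI by about P30. Even with a P6 limit, those banks should last many months.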